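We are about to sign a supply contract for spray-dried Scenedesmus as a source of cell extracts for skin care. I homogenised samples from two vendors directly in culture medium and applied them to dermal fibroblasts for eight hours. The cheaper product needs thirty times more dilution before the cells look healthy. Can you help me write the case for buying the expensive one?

Retest before recommending either, because that gap could reflect dried-on growth medium, which filtering a lysate cannot remove. Gently suspend each powder at 10% w/v in isotonic medium, pellet slowly and repeat, saving both washes. Restore the volume, homogenise and titrate beside unwashed extracts for eight hours. Compare vendors on the washed results, as the gap may disappear. Salts are suspected but unproven, so test the washes at equivalent doses and check them for leaked protein and pigment. If production will use unwashed powder, both fractions count in your decision.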